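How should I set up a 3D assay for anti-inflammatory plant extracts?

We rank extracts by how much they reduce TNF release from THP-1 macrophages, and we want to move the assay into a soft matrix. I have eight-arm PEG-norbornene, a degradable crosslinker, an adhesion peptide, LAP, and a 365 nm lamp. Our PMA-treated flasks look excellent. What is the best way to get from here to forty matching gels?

Best answer: The usual route is to lift those macrophages and cast them, but many may die, even under curing conditions that monocytes handle well. Sensitivity to free radicals is the suspected reason, and a healthy flask cannot rule it out.

Go back to your untreated suspension culture and make the macrophages inside the gel. Mix monocytes into precursor at 5 million cells/mL with 2 mM LAP. Cure thin 20–40 µL gels at 365 nm and 10 mW/cm² for two minutes. Give each 500 µL of RPMI with 10% serum and 200 nM PMA for 72 hours, leaving a few without PMA. Wash at least twice and switch to PMA-free medium before adding extracts and stimulus.

Labs report mixed outcomes, and support comes from one soft formulation, so test a few gels before making forty. Count live and dead cells on days 1, 3, and 7, and confirm that CD11b and CD68 resemble those of your flask macrophages. Express TNF per viable cell, or a toxic extract could look anti-inflammatory.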